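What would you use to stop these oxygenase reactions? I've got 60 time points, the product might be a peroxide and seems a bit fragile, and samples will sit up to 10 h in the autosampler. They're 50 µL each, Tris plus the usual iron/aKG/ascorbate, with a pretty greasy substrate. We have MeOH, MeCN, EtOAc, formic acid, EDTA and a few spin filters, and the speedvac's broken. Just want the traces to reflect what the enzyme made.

I'd use cold MeCN, which stops the enzyme and keeps greasy compounds dissolved. Skip acid, which may damage a peroxide, and spin filters, which may bind your substrate.

1. Add each sample to 150 µL of ice-cold MeCN containing an internal standard.
2. Vortex, spin cold at top speed for 10 minutes and transfer to glass inserts.
3. Hold at −80 °C and load small batches at 4 °C.

Beforehand, inject one sample immediately and again after 10 hours, because leftover iron and ascorbate can still cleave peroxides, even with EDTA. No quench undoes rearrangement during the incubation, so also try one reaction without added iron (enzyme-bound metal may suffice). If that gives a different peak of the same mass, omit or minimize iron throughout.

If the product fades while waiting, quench by extracting with 150 µL of cold EtOAc instead, leaving the iron behind. Blow it down under nitrogen and redissolve in MeCN, or dilute it fivefold with MeCN and inject 1 to 2 µL.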